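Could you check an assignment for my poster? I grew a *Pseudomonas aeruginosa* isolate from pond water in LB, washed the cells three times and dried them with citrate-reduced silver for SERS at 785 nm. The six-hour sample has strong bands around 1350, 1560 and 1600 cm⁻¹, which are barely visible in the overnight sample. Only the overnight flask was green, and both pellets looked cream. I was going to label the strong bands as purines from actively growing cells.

That label could credit purines with a pyocyanin spectrum. Washing removes broth, but drying apparently frees what the cells still hold. Pyocyanin can therefore dominate in late exponential phase and be negligible when the flask is greenest.

Repeat at 3, 6 and 24 hours with matched cell densities, and compare whole patterns with pyocyanin and nucleobase standards on your colloid. Also measure the filtered final wash and supernatant from undried cells mixed with colloid. Bands found only after drying cells support release. Evidence is limited and isolates differ, so confirm on three days.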